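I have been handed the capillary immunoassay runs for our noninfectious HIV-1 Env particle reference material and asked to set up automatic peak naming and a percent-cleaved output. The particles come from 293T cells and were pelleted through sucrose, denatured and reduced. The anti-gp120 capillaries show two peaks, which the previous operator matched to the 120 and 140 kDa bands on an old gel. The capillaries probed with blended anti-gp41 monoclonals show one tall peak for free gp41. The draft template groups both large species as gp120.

That grouping would make the software report complete cleavage, so I need to know what justifies it. All I have is a flat stretch in the anti-gp41 trace. This instrument depends on antibodies recognizing denatured protein, just as a membrane blot does, and a blend can recognize free gp41 well while missing gp160. Precursor can also run at 140 kDa on a gel. I will rename the larger peak "putative gp160," since otherwise I could overstate cleavage by its whole share of the area.

The run that matters most uses an antibody to the membrane-proximal external region. I will check our Env for the 2F5 epitope, then run the sample, Env-free particles and a similar amount of known gp160. The blot concentration is 2 µg/ml, but capillaries will need their own titration. A small specific peak at the larger species, with nothing at the smaller, would support precursor. If control gp160 stays flat, a flat sample tells me nothing.

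Next I will digest denatured, reduced material with PNGase F and detect with anti-gp120, extending the digestion to check that it is complete. Glycoforms should merge near 60 kDa, while precursor should add a product near 90. Capillary sizing can differ from gel sizing, so I will digest the gp160 control too. Endo H will not do, because it can leave both species near 90.

For support, I will run ordinary lectin blots at about 2 µg/ml. GNA should favor the upper band, and AAL often favors the lower but may bind both.

If these agree, the output will be 100 × lower/(lower + upper), using baseline-corrected, unsaturated anti-gp120 areas only. I will mark it approximate because capture, antibody binding and shedding affect it. It also describes the whole pellet, including vesicles. The antibody blind spot is unexplained and thinly documented, so I need these controls before locking the template.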